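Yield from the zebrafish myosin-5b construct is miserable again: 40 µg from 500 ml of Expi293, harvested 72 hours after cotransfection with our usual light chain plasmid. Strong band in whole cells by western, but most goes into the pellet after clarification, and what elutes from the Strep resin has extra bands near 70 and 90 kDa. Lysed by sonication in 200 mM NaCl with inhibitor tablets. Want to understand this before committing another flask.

This looks like misfolding. The protein is made but insoluble, and the extra bands are probably Hsp70 and Hsp90. I would consider three causes, in this order.

- The neck may lack calmodulin. Myosin-5b has six IQ motifs that aggregate when bare, so check what your usual plasmid encodes. If it carries only essential and regulatory chains, add calmodulin plasmid at about 1:1 with heavy chain.
- The fish motor may fold poorly at 37 °C. Shift to 30 °C the morning after transfection.
- Extraction may be leaving good motor bound to actin. Lyse gently by Dounce in 300 mM NaCl, 5 mM MgCl2, 2 to 5 mM ATP, 1 mM EGTA and 1 mM DTT, buffered at pH 7.5.

First, re-extract any saved pellet in that buffer, with and without ATP. Release by ATP means actin binding is costing you yield. Also blot the eluate for Strep and both chaperones, since the bands could be fragments.

Then compare 25 ml cultures with and without extra calmodulin at both temperatures, scoring soluble protein at 48 and 72 hours. Scale up the winner, adding an MgATP wash on the resin to remove Hsp70. If all remain insoluble, try UNC-45 coexpression or Sf9 cells at 27 °C.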